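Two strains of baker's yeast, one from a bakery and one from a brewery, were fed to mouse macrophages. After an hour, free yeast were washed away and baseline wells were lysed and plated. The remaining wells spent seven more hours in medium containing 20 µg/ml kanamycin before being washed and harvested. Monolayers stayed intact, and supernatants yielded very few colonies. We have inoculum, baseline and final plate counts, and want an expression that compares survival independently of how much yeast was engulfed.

The expression follows from tracing the yeast from the inoculum to the plate.

1. Let I be the colony-forming units (CFU) added to a well, and u the fraction recovered with the macrophages after washing. The baseline is B = I × u.

2. During incubation, some yeast die and others divide. Call the net multiplier s. If nothing else acts on them, the final count is F = I × u × s.

3. Consider whether the medium adds another factor. Macrophages take up aminoglycosides by pinocytosis, and over several hours even a low dose can act on susceptible bacteria inside them. Writing that effect as d gives F = I × u × s × d. Bacterial strains of unequal sensitivity can have different values of d, which do not cancel in a comparison. Such experiments call for a short kill, thorough washing and drug-free incubation.

4. Here the organisms are yeast. Kanamycin targets bacterial ribosomes, and baker's yeast is naturally insensitive at this concentration. The drug only guards against bacterial contamination. Thus d = 1 for both strains, and the medium can stay as it is.

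5. Consider other gains and losses. The intact monolayers and sparse supernatant colonies indicate that neither detached macrophages nor free-growing yeast require an extra term.

6. Divide the final count by the baseline: F / B = (I × u × s) / (I × u) = s. Both inoculum size and uptake cancel.

7. Obtain B and F from the plates as colonies × dilution factor × total lysate volume / volume plated. Uptake, if wanted, is 100 × B / I percent.

8. Compute s for each strain in each independent experiment, and divide the bakery value by the brewery value. A result above one means that the bakery strain had greater net survival.

The usual final-to-baseline ratio therefore answers the question with the counts already collected.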